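## Cleavage can mimic repair

In reconstituted yeast mismatch repair assays, PstI can cleave a small fraction of a substrate carrying one extra thymine (+T) even without DNA polymerase. Scoring all cleavage as repair therefore risks counting unrepaired molecules, which matters most when repair is weak. Use a less susceptible cytosine-cytosine (CC) mispair where possible, and include a control omitting only the polymerase.

PstI alone nicks the insertion-free strand of an unrepaired +T site, and nicking is efficient in supercoiled plasmid. Most nicks in the insertion-bearing strand within five nucleotides of the mispair allow a double-strand break, as do some gaps. The endonuclease Mlh1-Pms1 is the likely source of these nearby nicks, although stray nicks from DNA or protein preparations could contribute.

## Measure the background

Omitting Mlh1-Pms1, Msh2-Msh6, PCNA or RFC disables the nicking machinery, so these controls can look misleadingly clean. In the no-polymerase tube, keep all four, along with the substrate, RPA, any Exo1, nucleotides and metals.

Digest 100 ng of DNA with the linearizing enzyme and 2 units of PstI for one hour at 37 °C. Calculate percent cleaved as 100 × fragments / (fragments + full-length linear DNA).

If this control gives fragments, repeat it with endonuclease-dead Mlh1-Pms1. Their disappearance implicates Mlh1-Pms1, while persistence points to the substrate, digest or protein purity.

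If you need +T and the background depends on Mlh1-Pms1, try subtracting the no-polymerase value first. This may overcorrect, because polymerase may truly repair some of those molecules.

## Control for strand displacement

Polymerase δ, unlike polymerase ε, can restore the site by strand displacement without mispair recognition. Yeast Msh2-Msh6 suppresses displacement, so omitting it can overestimate background. Do not subtract that value in polymerase δ reactions. Test mispair dependence with Msh2-Msh6(F337A), which is defective in mispair binding but still suppresses displacement.

## How far this holds

The PstI artifact occurs in nicked synthetic duplexes and in Saccharomyces cerevisiae reactions containing magnesium and manganese without Exo1 or Rad27. Nicked CC duplexes are also cleaved, but weakly. Check before relying on cleavage with other enzyme and mispair pairs, human proteins, magnesium alone or Exo1. Where the no-polymerase control is clean, the usual scoring needs no correction for this artifact.

Suppression of displacement holds for yeast proteins on a 5′-nicked CC substrate. It is not universal, since human MutSα does not affect DNA2-promoted displacement. This comparison is not like-for-like, so DNA2 or reaction conditions, rather than species, could explain the difference.

By default, use CC, run the no-polymerase control, and report its raw value beside that of the complete reaction. With polymerase δ, include the F337A control.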